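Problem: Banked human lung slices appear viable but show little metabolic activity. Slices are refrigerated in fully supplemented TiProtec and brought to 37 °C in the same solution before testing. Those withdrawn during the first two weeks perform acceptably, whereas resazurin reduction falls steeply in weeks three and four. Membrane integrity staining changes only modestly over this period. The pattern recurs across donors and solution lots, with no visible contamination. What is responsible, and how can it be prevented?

The likeliest cause is TiProtec's iron chelators, deferoxamine and LK 614. They protect many cell types against cold injury, but in lung slices stored beyond two weeks they can lower metabolic activity, severalfold by week four. The mechanism is uncertain, but they may deplete iron that cells need, particularly during rewarming. Cells can lose reducing capacity while their membranes remain intact, so staining overstates their health.

Omit both chelators for slices you will keep beyond 14 days. Complete TiProtec is fine for those used sooner.

To confirm this in your tissue, randomize each donor's slices between TiProtec with and without chelators. At days 7, 14, 21 and 28, rewarm as usual and run resazurin in fresh medium, with medium-only blanks, against that donor's fresh baseline. Assay at 3 and 24 hours, with parallel ATP measurements. Better results without chelators implicate them, a rebound in both groups indicates reversible suppression, and persistently low values indicate lasting storage injury. Choose the formulation by this functional recovery.

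If you want to keep the chelators, or salvage slices already banked, add a group with washout before warming. Use three changes of cool culture medium, warm gradually, and allow overnight recovery in DMEM/F-12. This rescue is unproven, so try a few slices first.

Even without chelators, expect to lose roughly half the activity by week four. Where possible, use slices within 14 days and cryopreserve any surplus soon after cutting.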